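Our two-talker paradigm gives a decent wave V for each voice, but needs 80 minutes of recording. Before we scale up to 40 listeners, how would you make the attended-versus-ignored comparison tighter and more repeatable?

I'd make each voice its own control, with identical audio heard under both instructions, and improve the analysis before adding any time. Attention effects on wave V are small or absent, so design for an informative null too.

1. Balance the stimuli. Use trials of about a minute, alternate the target every few trials, and present each mixture once per instruction, counterbalancing which comes first. Match the voices at about 65 dB SPL each and present them diotically unless spatial attention is your question.

2. Reanalyze your pilots with an auditory nerve model regressor, fitting both voices jointly. If you currently use rectified audio, this is probably your cheapest gain. Resynthesized peaky speech is a good alternative when you want clearer early waves and can change the stimuli.

3. Control the noise. Recline listeners with neck support, weight trials by inverse variance, and compare noise between conditions. Correct any drift between the audio and EEG clocks, since even a fraction of a millisecond smears wave V.

4. Mask long pauses. Even when capped at 500 ms, they evoke attention-dependent cortical responses that deconvolution can smear into a baseline shift, mimicking a wave V effect. After filtering, zero the EEG wherever either voice is silent for over 490 ms, and use that EEG for both responses. The shift's size in your setup is uncertain, so plot long negative lags with and without masking and confirm that the baselines agree. Note the fraction zeroed, since heavy masking can shrink responses.

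5. Fix one primary measure. I'd use peak-to-trough amplitude after a causal high-pass near 30 Hz, with latencies chosen from each listener's response to that voice pooled across instructions. Average the attended-minus-ignored difference over the two voices.

6. Verify attention. Ask comprehension questions after each trial and use the cortical response near 100 ms as a positive control.

Before scaling up, recompute the difference from 20, 40 and 60 minutes of your pilot data, and retest six to eight people on another day. Forty listeners gives about 80% power for an effect of 0.45 standard deviations of the paired differences, so check that this corresponds to a change you would care about, and preregister an equivalence bound. Shorten the session only if that precision holds. If you still need 80 minutes, run two 40-minute sessions with all conditions in each.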